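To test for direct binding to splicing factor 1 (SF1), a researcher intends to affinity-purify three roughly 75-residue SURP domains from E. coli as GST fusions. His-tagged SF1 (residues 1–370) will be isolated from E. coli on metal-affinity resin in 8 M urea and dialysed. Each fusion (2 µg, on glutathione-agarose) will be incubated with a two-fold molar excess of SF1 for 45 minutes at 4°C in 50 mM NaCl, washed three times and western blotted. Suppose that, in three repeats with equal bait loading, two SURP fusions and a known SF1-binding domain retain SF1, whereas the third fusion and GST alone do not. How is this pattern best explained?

If a conclusion of direct binding proved wrong despite these controls, the likeliest hidden cause would be something carried through purification that links bait to prey. Bacterial RNA is a candidate, because this SF1 fragment contains an RNA-binding KH domain, 50 mM NaCl favours electrostatic contacts, and GST alone would not reveal a bridge that requires a SURP domain.

For that to explain the result, enough RNA would have to survive purification and bind both partners through three washes. Isolation in 8 M urea unfolds SF1 and should remove most of its bound RNA. The fusions could still bring some along, but two of these small domains would have to retain it well while the third did not. SURP domains are known chiefly as protein-interaction modules, and no step deliberately supplies RNA. Bridging is therefore possible but unlikely to be the main explanation.

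Working back to the dialysis suggests another possibility, which is that incompletely refolded SF1 sticks to the beads or bait. General precipitation or stickiness should also give signal with GST alone and the third fusion. Their negative results argue against this, while retention by the known partner shows that the preparation contains binding-competent SF1.

The pattern is best explained by direct, selective binding of two SURP domains to a site within SF1 residues 1–370, without a need for other eukaryotic proteins or modifications. The third domain does not bind detectably under these conditions, probably because its binding surface differs, although equal loading cannot exclude weak binding or poor folding of that fusion. Repeating the pull-down with nuclease would be an inexpensive confirmation, and both interactions would be expected to persist.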